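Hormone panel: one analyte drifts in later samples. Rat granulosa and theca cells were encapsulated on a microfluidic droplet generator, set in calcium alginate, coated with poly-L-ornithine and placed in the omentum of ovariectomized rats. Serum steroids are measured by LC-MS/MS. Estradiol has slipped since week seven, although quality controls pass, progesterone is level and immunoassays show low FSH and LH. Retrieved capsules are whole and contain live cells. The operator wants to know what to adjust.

Suspect the gel first. Calcium alginate implants can lose estradiol output from about day 40-60, possibly through calcification, while viability and other hormones remain reassuring. Flat progesterone makes luteinization less likely. Continue weekly estradiol measurements through day 90, and stain explants with von Kossa. Gel part of the next batch with strontium chloride, keeping an otherwise identical calcium group. Deposits and decline confined to calcium implicate the gel. That comparison matters because support for strontium is limited, and some laboratories get lasting output with calcium for unknown reasons.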